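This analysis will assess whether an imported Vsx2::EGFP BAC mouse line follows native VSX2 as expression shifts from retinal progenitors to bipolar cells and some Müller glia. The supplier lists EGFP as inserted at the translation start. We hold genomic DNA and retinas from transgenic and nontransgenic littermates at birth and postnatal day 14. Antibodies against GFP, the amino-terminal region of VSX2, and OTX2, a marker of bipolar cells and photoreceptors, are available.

Standard practice would score GFP/VSX2 overlap, but that is circular if EGFP carries leftover VSX2 residues that our antibody recognizes. Misexpressing cells would also score as correct. We will therefore test the antibody's independence first.

1. We will compare genotypes in single confocal planes, looking for VSX2 signal that follows GFP outside nuclei and increasing gain to reveal weak native staining.

2. We will amplify and sequence from the 5′ untranslated region into EGFP, then check the translation against the immunogen.

3. Any fusion will be expressed in cultured cells and stained, with plain EGFP and omission of anti-GFP as controls.

If epitopes are absent and staining patterns match, direct overlap will stand. If the fusion is recognized, we will instead pair OTX2 with VSX2 in nontransgenics and with GFP in transgenics. Composition will be double-positive cells divided by all VSX2-positive or GFP-positive cells, and coverage will be double-positive cells divided by all OTX2-positive cells. Fractions that agree and change together across ages will support fidelity at the population level only.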